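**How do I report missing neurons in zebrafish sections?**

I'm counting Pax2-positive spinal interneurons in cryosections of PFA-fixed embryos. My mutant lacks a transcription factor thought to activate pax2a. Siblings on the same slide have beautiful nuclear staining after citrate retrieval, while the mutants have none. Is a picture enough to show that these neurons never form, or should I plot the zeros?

Neither would establish absence. Losing an activator can leave neurons with too little Pax2 for a stain that works in siblings. On adjacent mutant sections, compare citrate, acetone and both, including no-primary controls. Use acetone at −20°C for 10 minutes, then air-dry for 10 minutes before blocking. Its support is thin and comes from mouse PAX7, so it may fail for your antigen. Confirm detection wherever these neurons persist in mutants, then recount both genotypes using the best treatment. Check an independent interneuron marker before calling them missing.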